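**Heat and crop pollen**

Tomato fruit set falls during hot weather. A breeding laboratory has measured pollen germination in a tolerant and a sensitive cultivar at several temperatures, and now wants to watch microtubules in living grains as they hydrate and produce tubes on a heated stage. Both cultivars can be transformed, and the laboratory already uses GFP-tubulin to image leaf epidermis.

A reporter that works in leaves may give haze in pollen, mimicking heat damage. In Arabidopsis grains, EB1 fusions fail and tagged tubulins remain mostly diffuse, even natively expressed pollen isoforms in their own mutants. Start instead with LAT52 driving mCherry fused to the N-terminus of the MAP4 microtubule-binding domain. Select moderate expressers with filaments in grains and tubes, and normal germination, growth and fertility. Findings differ among laboratories and may not transfer to tomato, so check unheated pollen of both cultivars against anti-β-tubulin staining, discarding lines with extra bundles.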